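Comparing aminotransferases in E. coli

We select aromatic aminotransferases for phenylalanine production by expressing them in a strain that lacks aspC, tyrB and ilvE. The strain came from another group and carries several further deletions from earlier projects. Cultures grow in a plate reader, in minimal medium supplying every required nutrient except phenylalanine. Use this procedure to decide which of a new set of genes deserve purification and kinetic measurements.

1. Trace the strain's history. Serial editing can leave unintended damage that restricts growth, so that enzymes of very different activity all match the positive control.

2. Run the original wild type beside the host carrying native tyrB and the host carrying empty vector, all in the assay medium. Only the wild type shows what healthy growth looks like.

3. Calculate recovery = µ(tyrB rescue)/µ(wild type), where µ is the slope of ln(OD) over time during exponential growth. Allow for plasmid load, expression level and reliance on supplements, which can each lower it.

4. Replace the host if recovery is poor and unrelated enzymes grow alike. Introduce just the three necessary deletions into a healthy parent with Cas9, cure the editing plasmids and recheck recovery. Repairing one suspect mutation may leave the real limitation untouched.

5. Screen the complete set in the validated strain, because earlier winners may have led by chance. An existing strain qualifies if it recovers well and separates strong enzymes from weak ones.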